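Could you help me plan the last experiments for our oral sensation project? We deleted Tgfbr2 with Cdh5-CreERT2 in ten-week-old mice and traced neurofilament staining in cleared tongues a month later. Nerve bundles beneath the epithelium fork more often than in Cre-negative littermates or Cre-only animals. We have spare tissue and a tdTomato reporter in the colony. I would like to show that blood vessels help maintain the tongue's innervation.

Your claim needs a second driver. In young mouse back skin, Cdh5-CreERT2 also recombines the perineurium, the VE-cadherin-expressing sheath around nerve bundles, and receptor loss there can change branching. Neither of your controls separates sheath from vessel. Adult tongue may behave differently, so start by looking.

1. Induce reporter mice on your schedule and stain thick tongue sections for CD31 and neurofilament. In single confocal planes, search large bundles for tdTomato-positive, CD31-negative sleeves around axons.
2. Sort on tdTomato and identify cells with Krt19, Slc2a1, Itgb4 and Perp but no Pecam1. Test whether they express Tgfbr2 and lose it in mutants.
3. If they do, repeat the knockout with an endothelial driver you have shown to spare perineurium. This is the decisive experiment for your vascular claim.
4. Test the sheath with Krt19-CreERT, after mapping its activity in tongue, including the epithelium. Compare branch points per labeled nerve against reporter-bearing controls. Sparse deletion could hide an effect.

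For now, attribute the phenotype to Tgfbr2 loss in Cdh5-expressing cells.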